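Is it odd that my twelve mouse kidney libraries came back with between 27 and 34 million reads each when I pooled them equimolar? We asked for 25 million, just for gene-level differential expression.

No, that is a well-balanced pool. Your libraries are within about 12% of the midpoint, and small errors in quantification and pipetting, plus differences in clustering efficiency, routinely produce more spread than that. Facilities also tend to aim above the requested depth so that every library clears it, as yours have.

There is no need to resequence or downsample. Give the raw gene counts to DESeq2 or edgeR, which account for library size, and keep all the reads. This is ample depth for gene-level work in mouse, and your power will depend mainly on replication and variation between animals.

Before testing, I would just run the usual checks:

- Look at mapping and gene assignment rates together in MultiQC. Good mouse poly(A) libraries typically map uniquely at around 80% or better, and consistency across samples matters most.
- Make a PCA plot from variance-stabilised counts, coloured by group, sex and preparation batch. Mouse kidney expression differs strongly between the sexes, so include sex in the model if you used both.
- Filter out barely expressed genes, using filterByExpr in edgeR or requiring at least 10 counts in as many samples as your smallest group contains.

Don't be alarmed if mitochondrial transcripts take a sizeable share of the reads, since kidney tubules are packed with mitochondria.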